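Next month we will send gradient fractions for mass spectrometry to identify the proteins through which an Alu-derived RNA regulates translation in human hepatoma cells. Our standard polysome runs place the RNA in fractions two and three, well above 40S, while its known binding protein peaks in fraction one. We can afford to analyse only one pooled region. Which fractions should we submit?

Most people would pool fractions two and three, where the RNA is. However, it has parted from its known protein, so you could be paying to analyse the remains of a complex that originally sat on ribosomes.

Locate the RNA again after strong cross-linking. Expose cycloheximide-treated cells to 2% methanol-free formaldehyde in serum-free medium for 10 minutes at room temperature, then add 100 mM glycine and wash cold. Lyse with detergent and five 10-second sonication bursts on ice, which fixed polysomes can withstand.

Evidence for that exact dose is narrow, so run 0, 0.5, 1% and a dose above 2% alongside. Mild treatment may leave much of the RNA looking free. Divide signal at 40S and beyond by whole-gradient signal, and pick the plateau or the highest dose giving good lysis, regardless of peak broadening.

If the RNA and its partner move together into ribosomal fractions while eIF3 stays centred on 40S, submit that region and tell the facility it is fixed. Bystanders will be present, so validate candidates by unfixed tagged-RNA pull-down with a tag-only control.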